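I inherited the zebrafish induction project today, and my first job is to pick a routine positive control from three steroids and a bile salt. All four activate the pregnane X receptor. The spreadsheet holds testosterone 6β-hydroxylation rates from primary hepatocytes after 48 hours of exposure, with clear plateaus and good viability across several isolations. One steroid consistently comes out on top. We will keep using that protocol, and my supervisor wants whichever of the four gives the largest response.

These rates were measured in the hepatocytes themselves, using the reaction we will be following. That settles how far I can trust their order.

With steroids and a bile salt on the list, I would hesitate if I had been handed receptor reporter signals. Those roughly locate the active concentrations, but a strong reporter agonist can be a modest enzyme inducer, possibly because liver cells break it down. I am making no such jump between assays. Whatever these cells do to each compound over 48 hours is already reflected in the spreadsheet.

So I will rank them in the ordinary way. I will fit a Hill curve for each compound in each isolation, compare the fitted maxima against their vehicle baselines, and confirm that the leader's margin exceeds the scatter. Then I will choose a concentration on its plateau where viability is good. I don't need a depletion experiment to make this choice. My recommendation will be the leading steroid, recorded as the best of these four for this substrate and protocol.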